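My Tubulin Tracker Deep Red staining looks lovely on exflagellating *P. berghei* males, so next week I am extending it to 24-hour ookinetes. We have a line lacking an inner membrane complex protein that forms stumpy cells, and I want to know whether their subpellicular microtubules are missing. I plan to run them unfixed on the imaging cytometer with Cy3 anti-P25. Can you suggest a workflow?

Treat the ookinetes with 250 µg/mL L-α-lysophosphatidylcholine for 2 minutes, then wash, before adding any dye. Males take up Tracker unaided, but intact ookinetes scarcely do, so your current protocol could leave a perfectly normal array invisible.

Work in PBS supplemented with 2 mM HEPES, 2 mM glucose, 0.4 mM sodium bicarbonate and 0.01% BSA, breaking up clumps beforehand with a 26-gauge needle. Label mutant and wild type in parallel for 45 minutes at room temperature, using anti-P25 and 1:2000 Tracker. Run them in calcium- and magnesium-free Dulbecco's PBS after 40 µm filtration.

Include untreated wild type too. The evidence is limited and experience elsewhere is mixed, so verify that treatment brings out peripheral staining in your hands.

Draw gates from P25 and morphology alone, wide enough to retain stumpy forms. Only a subset will take up dye, so give that percentage for each line and compare patterns within it. Before calling the array missing, confirm by electron microscopy or fixed-cell immunofluorescence, because an unlit mutant may just have stayed sealed.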